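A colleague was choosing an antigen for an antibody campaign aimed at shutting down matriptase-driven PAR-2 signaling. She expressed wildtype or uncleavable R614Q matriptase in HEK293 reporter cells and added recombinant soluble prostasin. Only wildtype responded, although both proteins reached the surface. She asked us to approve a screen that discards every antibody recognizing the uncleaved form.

Hold the screen, because it could discard useful antibodies. Soluble prostasin stimulates wildtype matriptase but gives a false negative with R614Q, which signals about as well as wildtype alongside membrane-anchored prostasin. Neither her positive control nor surface staining can reveal this. She should cotransfect full-length, active prostasin with matriptase, HAI-1, PAR-2 and the reporters, adding no prostasin protein. Include inactive S238A prostasin, and normalize to matching wells without matriptase. Anchorage is the likely explanation, though unproven. If R614Q signals only with active prostasin, keep the antibodies that bind the zymogen.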